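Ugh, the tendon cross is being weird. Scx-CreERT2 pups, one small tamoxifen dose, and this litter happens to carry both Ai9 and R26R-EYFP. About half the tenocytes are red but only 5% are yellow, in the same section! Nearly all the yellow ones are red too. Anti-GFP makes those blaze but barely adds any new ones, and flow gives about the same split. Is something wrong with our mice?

Your mice are almost certainly fine. Reporters at the same locus can differ tenfold or more when Cre activity is limited. Ai9 recombines much more readily than R26R-EYFP, so a small tamoxifen pulse flips it in many cells, while only those with the most Cre activity flip both. That's why your yellow cells are nearly all red. EYFP is dimmer too, but your antibody and flow results argue against missed cells.

What to do depends on the experiment:

1. For broad tracing, use Ai9, since EYFP at this dose could make a real descendant population look absent. Check a Cre-positive, oil-only pup from a separate litter, since Ai9 can recombine without tamoxifen and treated pups can contaminate littermates.
2. For sparse labeling or clones, use EYFP with anti-GFP, or titrate the dose down for Ai9, starting about tenfold lower.
3. For more yellow cells, give your dose on three consecutive days, as tolerated. The yellow fraction should rise, though it may never catch up.
4. For deleting a floxed gene, measure loss directly in sorted cells or by staining, because each allele has its own threshold and red doesn't guarantee deletion.

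Stick with one reporter for any comparison of labeling between groups. Both sit at Rosa26, so these double carriers will pass just one or the other to each pup.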